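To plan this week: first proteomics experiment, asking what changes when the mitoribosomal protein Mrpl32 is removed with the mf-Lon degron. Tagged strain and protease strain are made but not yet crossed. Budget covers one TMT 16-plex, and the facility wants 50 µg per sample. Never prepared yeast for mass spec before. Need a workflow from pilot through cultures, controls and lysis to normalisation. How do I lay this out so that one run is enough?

I'd compare tagged Mrpl32 with and without protease, before and after induction by adenine withdrawal, with four biological replicates each. That fills 16 channels, and you should submit only once westerns confirm depletion in those very samples.

Cross the strains this week and allow about three weeks for dissection and genotyping. Check that the tagged strain grows on glycerol, since a defective Mrpl32 leads to mtDNA loss. Choose ade2 segregants, because mf-Lon degradation is induced by adenine depletion, and an ordinary log-phase harvest will probably show no knockdown. Keep them on extra adenine until induction so they don't lose Mrpl32 early.

- For the pilot, wash log-phase cells from SC with 50 mg/L adenine into adenine-free SC with 1% glucose, and sample hourly from 0 to 6 hours, then at 12 and 24. Expect loss by about four hours, though an assembled ribosomal protein may be slower. Blot for Mrpl32 and Cox2, score petites, and take the earliest time with about 80% depletion and intact mtDNA. Include a protease-only strain, since mf-Lon itself can lower Cox2. If the shift works poorly, let cultures exhaust SC with 19 mg/L adenine over 16 to 18 hours instead.
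- For the experiment, grow four independent segregants per genotype together. Collect about 20 OD units before and after induction, wash in cold water and snap-freeze, keeping duplicate pellets.
- Bead-beat in 50 mM TEAB, pH 8.5, with protease inhibitors, add SDS to 2 to 5%, heat for five minutes at 95°C and clarify. Agree the buffer with the facility, as Tris interferes with labelling. Whole cells avoid the variability of mitochondrial preps.
- Measure protein by BCA and submit 50 µg each. Ask for randomised channels, a labelling check, high-pH fractionation and SPS-MS3 if available.
- Median-normalise log2 intensities, inspect a PCA, and test the genotype by induction interaction in limma at 5% FDR. Renormalise within mitochondrial proteins too, to separate specific losses from changes in mitochondrial content.

The induced no-protease samples matter most, since adenine starvation itself reshapes the proteome. If the pilot shows that protease alone affects growth or Cox2, as it well may, use four induced groups instead: parent, tag only, protease only and both.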